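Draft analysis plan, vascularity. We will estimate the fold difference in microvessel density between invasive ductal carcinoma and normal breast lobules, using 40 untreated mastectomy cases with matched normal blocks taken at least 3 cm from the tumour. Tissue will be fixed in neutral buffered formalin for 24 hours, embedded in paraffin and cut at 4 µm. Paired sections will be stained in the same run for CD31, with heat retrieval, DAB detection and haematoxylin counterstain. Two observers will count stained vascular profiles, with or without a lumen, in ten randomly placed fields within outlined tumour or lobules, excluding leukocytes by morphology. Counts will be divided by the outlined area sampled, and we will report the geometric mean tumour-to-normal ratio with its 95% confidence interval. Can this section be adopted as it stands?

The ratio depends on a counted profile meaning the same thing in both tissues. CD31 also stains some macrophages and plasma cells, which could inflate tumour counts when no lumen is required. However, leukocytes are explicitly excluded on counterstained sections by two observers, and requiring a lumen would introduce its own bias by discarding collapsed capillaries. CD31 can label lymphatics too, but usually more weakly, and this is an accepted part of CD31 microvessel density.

Is a real vessel equally likely to stain in both tissues? Shared fixation and staining runs equalise the procedure, but they cannot equalise how much antigen the endothelium carries. Resting lobular capillaries and tumour vessels are different populations, so a change in marker expression could be read as a change in vessel number.

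This establishes a possibility, without giving its direction or size. Those are matters of observation and could not be inferred from the design. In sections, a majority of normal lobular capillaries can be positive for CD36 with no detectable CD31 or von Willebrand factor, while carcinoma vessels carry CD31 and mostly lack CD36. CD31 alone would then undercount the normal tissue and exaggerate the ratio, and adding von Willebrand factor would not help. Findings vary between laboratories, so no fixed correction is justified.

The section should not be adopted as it stands. It should specify dual CD31 and CD36 staining of every specimen, with density calculated from vessels positive for either, each counted once. Because CD36 also labels fat cells, profiles with that marker alone need validating by capillary shape and a laminin sheath. Tabulating their share in the first few pairs will show whether the undercount occurs with this laboratory's assay.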